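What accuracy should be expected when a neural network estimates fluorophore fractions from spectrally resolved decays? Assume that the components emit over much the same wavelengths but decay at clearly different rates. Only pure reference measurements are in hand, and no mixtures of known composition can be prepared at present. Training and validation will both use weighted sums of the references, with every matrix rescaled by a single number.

Validation may look almost perfect, but it does not predict accuracy on real samples. There, average errors can reach about ten percentage points and a minor component can go virtually undetected. The network is probably misled by how intensity varies with wavelength.

A better starting point is to let it work from decay shapes. Build the sums from background-corrected references divided by their concentrations. Afterwards, exclude wavelengths with little signal and divide each remaining decay by its own maximum. Give the unknowns the same treatment.

Errors can then fall to about one point. These sizes come from aqueous, elastin-rich mixtures of elastin, FAD and riboflavin on a single spectrometer, and other systems may behave differently. Low counts make the scaled decays noisy, and quenching or energy transfer could make lifetimes less dependable than spectra.

Only real mixtures of known composition can establish the accuracy, so score the network on them when they become available. Until then, use the per-channel correction, look for missed components with approximate, brightness-corrected lifetime phasors, and report the fractions as unvalidated.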